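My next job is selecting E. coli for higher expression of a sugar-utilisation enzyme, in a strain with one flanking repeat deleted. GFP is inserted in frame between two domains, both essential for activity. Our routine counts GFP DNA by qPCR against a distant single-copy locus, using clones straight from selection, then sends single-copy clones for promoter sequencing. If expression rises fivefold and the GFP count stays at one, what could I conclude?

I'd be counting a marker to learn about a gene. Stand-ins miss real events when those events can happen without them. With a neighbouring marker, a repeat-independent duplication can copy the useful gene alone, and the amplified clone looks single-copy.

That requires somewhere for the duplication to end that keeps the function and omits the marker. This construct has no such place. Any continuous segment containing both essential domains contains the GFP between them, so my assay already measures the selected gene's dosage.

I could conclude that amplification doesn't explain the increase. No second copy-number assay is needed, and those clones can go on to promoter sequencing as usual.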